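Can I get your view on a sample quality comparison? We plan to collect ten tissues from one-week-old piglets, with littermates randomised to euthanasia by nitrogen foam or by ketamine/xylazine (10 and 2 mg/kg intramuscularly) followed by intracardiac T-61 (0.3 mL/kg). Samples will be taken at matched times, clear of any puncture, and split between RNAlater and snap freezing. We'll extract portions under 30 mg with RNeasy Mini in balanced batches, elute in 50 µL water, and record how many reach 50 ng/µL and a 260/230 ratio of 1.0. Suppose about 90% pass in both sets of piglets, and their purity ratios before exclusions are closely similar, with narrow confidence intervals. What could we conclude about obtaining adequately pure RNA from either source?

RNeasy extraction lyses tissue in guanidinium salt, binds the RNA to silica in the presence of ethanol, and washes away salts and small molecules before elution. The 260/230 ratio mainly reflects residual guanidinium thiocyanate and tissue material such as carbohydrate, relative to the amount of RNA. It therefore depends mostly on washing, tissue type and yield.

Could the injected drugs add absorbance of their own? They would need to reach the eluate in appreciable amounts. Assuming roughly even distribution, a 30 mg portion would hold about 0.3 µg of ketamine, 0.06 µg of xylazine and 9 nL of T-61, amounting to some micrograms of its ingredients. Well-perfused tissues could hold more, but you are avoiding the puncture sites, and these small molecules should pass through with the lysate and washes, which already remove over a hundred milligrams of guanidinium salt. Metabolites that change with nitrogen anoxia, such as lactate, wash out in the same way. Neither method is likely to shift purity appreciably, and the closely similar ratios before exclusions would confirm that the pass threshold isn't hiding a difference.

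You could conclude that both euthanasia methods provide tissue yielding RNA of comparable purity, with about nine in ten samples meeting your criteria of 50 ng/µL (roughly 2.5 µg in total) and a 260/230 ratio of at least 1.0. Randomised littermates, matched sampling times and balanced extraction batches make that a fair comparison, while the narrow intervals leave little room for a meaningful overall difference in purity. For this set of tissues and preservation methods, either source of piglets would serve for obtaining RNA of the purity you specified.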